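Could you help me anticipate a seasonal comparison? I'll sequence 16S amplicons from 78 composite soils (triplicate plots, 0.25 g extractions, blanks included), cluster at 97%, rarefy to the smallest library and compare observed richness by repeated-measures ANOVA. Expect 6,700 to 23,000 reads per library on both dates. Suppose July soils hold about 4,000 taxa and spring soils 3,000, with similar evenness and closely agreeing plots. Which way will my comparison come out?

Rarefying gives every soil the same sampling effort, here about 6,700 reads, so observed richness counts the taxa found in a draw of that size. That depth will miss many rare taxa, but could it hide the seasonal difference? It would take a much less even July community, or sampling so shallow that nearly every read was a new taxon, and neither applies. With perfectly even abundances you would see roughly 3,250 taxa in July and 2,700 in spring. Realistic unevenness lowers both counts and narrows the gap while keeping their order. July will come out richer, and with closely agreeing plots your ANOVA should detect it comfortably.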